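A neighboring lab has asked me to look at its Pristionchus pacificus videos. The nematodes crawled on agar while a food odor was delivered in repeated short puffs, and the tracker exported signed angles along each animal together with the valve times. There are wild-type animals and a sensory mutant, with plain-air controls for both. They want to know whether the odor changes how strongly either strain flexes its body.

A quick sum of absolute angles could label a responsive strain as indifferent. If the odor deepens the propulsive wave while suppressing turns, the gain and loss may offset each other. Keeping the signs or testing phase can fail as well, because the response need not have a preferred side or timing within the stroke.

So I'll derive principal components from their wild-type postures, turns included, and apply them to both strains. Projecting a frame onto the leading pair and reconstructing it gives undulation. Subtracting that from the measured angles gives turning. I'll total the absolute angles of each part, align both series to the puffs and compare them with plain air, using forward crawling alone.

This trade-off is known from C. elegans, and I can't assume it carries over. I'll verify that four components capture about 85% or more of the variance, that the reconstruction shows waves keeping pace with crawling speed, and that the remainder grows where tracks curve. Only then will I interpret either amplitude.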